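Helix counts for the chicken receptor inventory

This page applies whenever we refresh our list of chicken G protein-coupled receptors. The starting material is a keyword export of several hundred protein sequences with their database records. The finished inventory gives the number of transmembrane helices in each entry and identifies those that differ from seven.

1. Estimate from curated annotations how many entries should have seven helices, because keyword exports include nonmembers. These annotations suffice for a descriptive figure, although many are predictions themselves.

2. Remove transit and signal peptides, which can be mistaken for helices. Where a signal peptide was removed, constrain the new N-terminus to be non-cytosolic.

3. Run several predictors with different algorithms, and score each on well-characterized members of every large subfamily. Spend the most care here. General benchmarks discard similar sequences, whereas our inventory repeats them, so a highly ranked tool can be wrong for about half our entries. Profiles and a well-known fold offer no guarantee. Other labs' findings are mixed, involve older versions, and sometimes put the same tools in opposite order without explanation. Repeat this check whenever our pipeline changes.

4. Transfer experimental topology from homologs with over 40% identity, over 80% of the query's length, and all helices covered by the alignment. These limits keep distant or partial matches from misleading us.

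5. At each residue, calculate a label's support as the summed weight of sources giving that label divided by the total weight. Weight predictors by per-protein accuracy, from 0 to 1, and experimental evidence by about 20, so that measurements outvote shared prediction errors. Use the supports as constraints in a topology hidden Markov model to obtain one consistent topology.

6. Record reliability as the mean posterior probability of the labels along the best path. Start with a cutoff near 0.85 and recalibrate it on known receptors, because cutoffs may not transfer. Receptors used for tuning or as evidence do not provide a blind test.

7. Inspect counts other than seven, split votes and low reliabilities before entering anything as unusual. One mislabeled segment changes the count, and the count alone cannot tell us what went wrong.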